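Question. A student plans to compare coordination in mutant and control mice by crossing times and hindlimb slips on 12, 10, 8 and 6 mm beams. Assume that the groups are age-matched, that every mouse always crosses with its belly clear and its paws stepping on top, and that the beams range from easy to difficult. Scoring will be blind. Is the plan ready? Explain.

Model answer. A crossing time is an overall result, and such results can conceal a defect when something else sustains them. A protein that has lost one contact with its partner, for example, can pass a binding test through a second contact.

On a beam, the substitute is crawling, which can be as quick as walking. Laboratories disagree about how much it hides, so lines that crawl need checking, with trials sorted into walks, crawls and failures.

These mice, however, always keep their bellies up and their paws on top. Every time and slip count therefore describes walking. The student should proceed as planned, comparing both measures at each diameter with the mouse as the unit.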